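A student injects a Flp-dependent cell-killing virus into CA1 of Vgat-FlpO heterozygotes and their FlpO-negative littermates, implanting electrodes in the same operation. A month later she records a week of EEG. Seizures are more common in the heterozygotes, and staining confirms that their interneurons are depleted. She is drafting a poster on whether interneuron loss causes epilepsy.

1. What would a quick "yes" get wrong? It would attribute the whole difference to ablation. Operated heterozygotes can seize without ablation, sometimes about as often as mice ablated weeks earlier.

2. What can her poster say? It can report seizures, while stating that ablation and the line's susceptibility remain inseparable. That susceptibility is thinly documented, so she must measure it.

3. What should she do next? She should use inducible ablation, record a baseline week, randomize identically operated carriers to ablation or control, and compare their weekly changes in seizure frequency.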